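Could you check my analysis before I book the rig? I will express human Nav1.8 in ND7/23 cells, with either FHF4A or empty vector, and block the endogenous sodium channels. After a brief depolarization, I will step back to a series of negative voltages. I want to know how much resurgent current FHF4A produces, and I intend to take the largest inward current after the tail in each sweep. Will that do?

Yes, it will. That reading causes trouble with human Nav1.9 in HEK293 cells, where repolarization brings on a slow, sustained current whether or not an FHF is present. A search for the maximum can mistake it for resurgence, so the early hump and the late current need separate measurements.

Your channel is Nav1.8. In cell lines, its delayed current with A-type FHFs is true resurgence. It peaks fairly late, but it then decays, and cells without the FHF show only tails. Restricting the search to the first few milliseconds could cut off the very peak you want.

Subtract linear leak estimated at voltages where the channels are closed. Use the empty-vector traces to see where the tail ends, and make the sweeps long enough to capture the rise and fall of the delayed current. At each voltage, take the largest inward current after the tail and divide it by that cell's peak transient current. Compare those ratios between your two groups as planned.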